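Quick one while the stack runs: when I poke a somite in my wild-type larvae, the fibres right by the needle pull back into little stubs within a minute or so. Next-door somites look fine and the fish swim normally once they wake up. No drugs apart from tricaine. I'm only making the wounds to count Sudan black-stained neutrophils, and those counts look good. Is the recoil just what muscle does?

Yes, that's just what injured muscle does. The needle tears the fibre membrane, calcium floods in, and the damaged fibres hypercontract into stubs. Tricaine won't prevent it, because it blocks nerve activity and this contraction needs no nerve signal. Each fibre spans a single somite, which is why the neighbours are spared.

With normal swimming and good neutrophil counts, there's nothing to fix. The stubs are part of the damage that draws neutrophils in, and macrophages will clear them over the next day or two.

Keep the needle size, depth, target somite and time to fixation consistent, since these affect recruitment. I usually suggest the dorsal half of a somite above the cloaca, which is easy to find again and well away from the neutrophils in the caudal haematopoietic tissue.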